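Two bottles hang in a mouse's cage, one of sucrose solution and one of water. After an unfamiliar injection, the mouse may drink more water, probably through stress, while taking as much sucrose as before. Sucrose divided by total intake falls, mimicking a loss of pleasure. Any score can mislead like this when the procedure reaches its denominator.

**Exercise**

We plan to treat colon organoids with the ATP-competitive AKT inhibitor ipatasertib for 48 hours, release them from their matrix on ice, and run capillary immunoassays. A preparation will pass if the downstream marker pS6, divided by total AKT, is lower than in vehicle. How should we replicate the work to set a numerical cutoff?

**Solution**

Total AKT corresponds to total intake, although here the risk is a fall. If pS6 and AKT both halved, the score would stay level and an inhibited preparation would fail. More replicates would only make that error more precise.

Long exposure to this class of inhibitor can lower total AKT. In these organoids that is only a suspicion, so run about three independent pilots, expressing each signal against total protein. Derive the cutoff from the treated samples and the scatter among vehicles. Require even loading and reduced pS6, confirmed with pPRAS40, and accept either steady or reduced AKT. Record which way pAKT moves, since its usual rise isn't universal. Finally, check that the rule passes treated pilots and rejects comparisons of vehicle with vehicle.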